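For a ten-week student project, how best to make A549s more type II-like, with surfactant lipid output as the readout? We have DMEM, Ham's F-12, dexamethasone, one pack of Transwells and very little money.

For lipid output, your best bet is to grow them in DMEM, ideally low glucose, and harvest about a week after seeding. Several weeks in F-12 may promote lamellar body formation, but in either medium old, crowded cultures secrete less for their biomass and make almost no phosphatidylglycerol. Seed about 30,000 cells per well, use 10% serum from one lot and feed every two or three days. Expect much less surfactant than primary type II cells make.

Run the main experiment in ordinary six-well plates, comparing F-12 with DMEM at days 4, 7 and 10 after seeding, since the exact peak is uncertain. For the day 7 harvest, add 100 nM dexamethasone or vehicle for the final 72 hours. Start three independent cultures a week apart in weeks three to five, which leaves time for repeats and analysis. Seed spare plates, since crowded monolayers can peel.

Save the Transwells for one comparison of submerged and air-liquid interface culture in F-12. Remove the apical medium at confluence, feed from below for two weeks, and collect with a small apical wash. This may help further, but inserts yield very little lipid.

Get the assay working in the first fortnight, because sensitivity is the likeliest obstacle. Serum lipid will swamp secretion, so wash well and collect for 24 hours in serum-free medium. Spin out cells, do a Bligh and Dyer extraction, and measure phospholipid by the inexpensive Stewart colorimetric assay against a PC standard curve. Include a cell-free blank, normalise to cell number and check viability, because dying cells release membrane lipid. You may need to pool wells or use T75 flasks.

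If secreted lipid remains undetectable, measure cellular PC by thin-layer chromatography. Neither measurement is specific to surfactant, so freeze some extracts in case someone can run DPPC by LC-MS. A cheap supporting test is whether three hours with 100 µM ATP increases release, as expected of regulated secretion. Avoid relying on Oil Red O, which mainly shows neutral fat droplets. Stored fat, slowed growth and rising SP-A all occur in stressed old cultures, so none alone shows maturation.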